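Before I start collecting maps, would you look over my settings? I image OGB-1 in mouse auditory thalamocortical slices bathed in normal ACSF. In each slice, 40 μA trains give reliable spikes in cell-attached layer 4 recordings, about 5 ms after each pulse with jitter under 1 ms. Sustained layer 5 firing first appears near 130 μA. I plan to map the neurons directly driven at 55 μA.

Your settings are reasonable. Weak stimulation loses direct responders when network bursts, or UP states, begin at lower currents than short-latency spikes. That situation calls for stronger input with the network suppressed by high-divalent ACSF. Your cells already fire reliable, pulse-locked spikes far below burst threshold, so go ahead at 55 μA in normal ACSF. Keep watching layer 5, average at least nine trials free of bursts, and count cells whose ΔF/F passes three baseline standard deviations over about 130 ms. End with CNQX plus APV to identify antidromic responses.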